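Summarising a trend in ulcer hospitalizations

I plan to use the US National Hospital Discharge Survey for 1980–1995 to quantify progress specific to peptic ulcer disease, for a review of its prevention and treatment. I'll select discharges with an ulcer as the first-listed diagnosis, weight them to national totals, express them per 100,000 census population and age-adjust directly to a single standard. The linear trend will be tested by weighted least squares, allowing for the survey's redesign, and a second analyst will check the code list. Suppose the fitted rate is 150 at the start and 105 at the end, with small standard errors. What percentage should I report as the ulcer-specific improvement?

A discharge rate reflects both how much disease occurs and how readily hospitals admit people. Between 1980 and 1995, Medicare prospective payment, utilization review and expanding outpatient care cut US all-cause discharge rates by roughly 30%. Age adjustment does not remove that change, and your fall from 150 to 105 is also 30%.

You can report a 30% decline in ulcer hospitalization, but you cannot call it ulcer-specific improvement. Calculate the age-adjusted all-cause trend from the same survey and compare the two. The excess decline for ulcers will probably be near zero. To look for real progress, examine perforation, major bleeding and ulcer mortality, which depend much less on admission policy.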